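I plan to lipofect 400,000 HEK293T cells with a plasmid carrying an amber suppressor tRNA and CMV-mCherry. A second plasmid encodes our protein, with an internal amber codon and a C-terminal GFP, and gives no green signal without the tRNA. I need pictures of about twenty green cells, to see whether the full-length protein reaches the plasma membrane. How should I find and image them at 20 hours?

The usual worry is GFP made by initiation downstream of the stop, but your construct is dark without the tRNA.

What catches my eye is two active genes on one molecule, where one can depress the other even though they use different polymerases. A strong Pol II cassette can cut the fraction of cells showing suppressor activity to under 2%, in tandem or convergent orientation, while the marker and the remaining positives look normal.

That may well happen here, but you are asking where a protein goes, and the frequency of green cells doesn't enter the answer. Even 0.5% would give you 2,000 candidates for twenty pictures.

Use the plasmids you have. Plate on glass, scan for green cells at low magnification, and take confocal sections with a membrane counterstain.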